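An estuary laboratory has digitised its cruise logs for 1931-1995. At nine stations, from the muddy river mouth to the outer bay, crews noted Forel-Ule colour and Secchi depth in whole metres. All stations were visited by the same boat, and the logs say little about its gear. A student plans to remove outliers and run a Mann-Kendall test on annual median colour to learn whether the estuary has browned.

Question 1. How could this plan find browning in water that never changed?

Answer. The scale consists of two sets, Forel (1-11) and Ule (12-21). Without the second, a crew must enter class 16 water as 11 or lower, or leave it blank. Adding Ule then produces a step that Mann-Kendall reads as a trend. The capped values pass range checks, and outlier screening may discard the few correct early readings.

Question 2. What should the student do before screening outliers?

Answer. She should check whether the logs numbered Ule separately, then set remaining values outside 1-21 to missing. Pooling the nine stations, she should plot class counts by year and list each year's maximum and its shares of blanks, 11s and classes of 12 or more.

The key step is repeating this for turbid samples, since clear water rarely needs Ule. She can start at Secchi depths of 2 m or less, adjusting this rough cutoff to where Ule classes are common in full-scale years. Each year's expected Ule count is n × p, where n counts its turbid samples and p is the share of comparable samples reaching 12 in full-scale years. If n were 50 and p were 0.6, she would expect 30. Finding almost none suggests capping even without documentation, especially alongside excess 11s or blanks. Samples must be comparable because green blooms can be turbid without reaching 12.

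Question 3. What should she do about apparently capped years?

Answer. She should begin the trend where Ule classes appear consistently, since isolated earlier readings may reflect occasional use. Capped periods must go whole, because deleting only turbid rows biases them towards clear water. If too little remains, she should analyse Secchi depth instead, although whole metres can conceal change at the river mouth.

Finally, she should compare periods at matched Secchi depth, station and season. A ceiling lifting everywhere at once with unchanged transparency implicates equipment. Her report should show how exclusion alters the trend.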